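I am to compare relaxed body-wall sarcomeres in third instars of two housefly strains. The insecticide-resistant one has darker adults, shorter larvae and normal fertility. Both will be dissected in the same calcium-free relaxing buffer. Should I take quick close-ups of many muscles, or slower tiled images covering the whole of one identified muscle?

Contraction during dissection comes to mind first, but the relaxing buffer addresses that. What remains is a second difference between the groups, and if that influences my readout, I will misname its effect. Mice that learn a blink weakly can look badly timed, because random twitches make up more of their detected responses.

Here, poor growth could look like a sarcomere defect in the resistant strain. Smaller Drosophila larvae can have shorter sarcomeres, though labs disagree, and in houseflies it is only a suspicion.

I'll tile, since that gives me fibre length too. A pilot plot of sarcomere length against fibre length should settle whether they are related. I'll then compare larval means for that muscle within a shared window, choosing my own instead of borrowing Drosophila's 400–500 µm. I'll also record body shape and crawling, since in Drosophila the Tubby marker shortens sarcomeres and inactivity can lengthen them.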